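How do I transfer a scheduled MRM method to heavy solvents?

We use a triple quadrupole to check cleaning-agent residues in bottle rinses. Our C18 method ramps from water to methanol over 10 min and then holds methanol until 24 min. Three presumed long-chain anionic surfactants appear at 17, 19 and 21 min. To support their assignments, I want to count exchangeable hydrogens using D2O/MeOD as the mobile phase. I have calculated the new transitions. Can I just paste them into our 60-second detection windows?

Best answer: Widen those windows first, so that all three compounds are monitored from 8 to 24 min. In D2O/MeOD, surfactants with a polar head and long apolar tail can jump forward from the methanol hold by as much as 10 min or so. Look for sharper, closely spaced peaks at about 10–13 min, but keep the original times covered because some compounds stay where they were.

This happens in the column, so your choice of detector offers no protection. Scheduled MRM also leaves you no full scan to search afterwards, and an empty window could be misread as a wrong hydrogen count.

Check that each [M−D]⁻ precursor is (n−1) × 1.00628 above the normal ion, where n counts hydrogens on O, N or S. Unit resolution cannot separate one deuterium from carbon-13, so confirm doubtful pairs by accurate mass.

The shift is known from just one column type. Inject late surfactant standards in both mobile phases, compare their times, and shorten the windows only once you know where they land.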